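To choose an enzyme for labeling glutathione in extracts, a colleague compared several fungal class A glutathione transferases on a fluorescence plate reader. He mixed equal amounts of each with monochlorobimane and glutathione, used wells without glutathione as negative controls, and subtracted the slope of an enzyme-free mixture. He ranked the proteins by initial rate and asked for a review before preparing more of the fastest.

A hasty verdict that he had overlooked glutathione-independent activity would send him back to repeat a sound experiment. That concern belongs to cleavage of 4-methylumbelliferyl acetate, which releases a fluorescent product without needing glutathione. Fungal class A enzymes can perform that reaction slowly, and glutathione may either accelerate or suppress it, so the two conditions must be scored separately.

His substrate is monochlorobimane, and the product he wants is its fluorescent glutathione adduct. A well without glutathione cannot make that adduct. It is therefore a proper negative control, revealing any signal from the protein and probe alone. His enzyme-free mixture correctly accounts for spontaneous conjugation.

He should finish in the usual way. For each protein, he should take the initial slope minus the enzyme-free slope, convert it with an adduct standard curve and divide by the amount of enzyme. Replicates and a twofold enzyme dilution will confirm that the leading rate is reproducible and proportional to protein. He can then prepare more of the top-ranked enzyme.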